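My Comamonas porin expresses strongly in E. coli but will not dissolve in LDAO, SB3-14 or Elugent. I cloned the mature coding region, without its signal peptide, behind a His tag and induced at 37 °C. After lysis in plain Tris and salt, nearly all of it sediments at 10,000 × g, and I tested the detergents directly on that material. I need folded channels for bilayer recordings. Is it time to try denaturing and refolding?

Yes, refolding is the right next move. Insolubility can be misleading when a porin has reached the outer membrane and then been exposed to sarkosyl, which may prevent later extraction. Your material has seen no sarkosyl, and without a signal peptide the protein remains in the cytoplasm. Its sedimentation at low speed fits ordinary inclusion bodies.

Wash the pellet with buffer containing 1% Triton X-100, then with detergent-free buffer. Dissolve it in buffered 8 M urea and centrifuge away the debris. If it needs further cleaning, run a nickel column under denaturing conditions.

Screen refolding in small volumes by diluting the protein rapidly, about twentyfold, into buffers containing a detergent such as LDAO above its critical micelle concentration. Vary the detergent, temperature and incubation time, since the best conditions depend on the porin. Follow progress by running boiled and unboiled samples side by side. Scale up the best condition, remove aggregates, and isolate the expected oligomer by gel filtration before adding it to your bilayers.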